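A tool meant to reach every member of a population often misses some, and those it misses distort the comparison.

Soon after a mouse heart attack, a fluorescent reporter for activated fibroblasts marks only a minority of them, probably because it lags behind the activation protein. The supposedly negative fraction contains many activated cells, which dilutes differences between the fractions.

In developing cortex, small tracer injections identify neurons that project to lower brain regions but miss the earliest-born group. Assigning every unlabelled neuron to the other class can reverse the apparent birth order. Both methods take coverage on trust.

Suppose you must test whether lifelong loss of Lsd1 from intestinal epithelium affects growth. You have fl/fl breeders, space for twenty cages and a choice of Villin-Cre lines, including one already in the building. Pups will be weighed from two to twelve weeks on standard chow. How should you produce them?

Match the parts:

| Tool | What it misses | Error |
|---|---|---|
| Reporter | Many activated cells | Diluted difference |
| Tracer | Earliest neurons | Wrong order |
| Cre | Some crypts | Growth defect overlooked |

Unlike unlabelled cells, undeleted crypts probably compensate for their neighbours, so reclassifying them afterwards can't repair the experiment.

Villin-Cre lines differ. The constitutive Robine line can leave 10-40% of epithelium LSD1-positive in apparently healthy mice, while JAX 021504 deletes fully, causing poor weight gain and diarrhea. Findings vary between labs, so check yours.

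Obtain JAX 021504. Before expanding, stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for LSD1, with stroma as the positive control. Proceed only if almost no crypts are positive.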